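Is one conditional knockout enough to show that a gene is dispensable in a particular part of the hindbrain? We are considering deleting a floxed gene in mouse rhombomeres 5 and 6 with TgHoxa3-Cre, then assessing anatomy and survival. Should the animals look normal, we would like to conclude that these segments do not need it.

That line cannot support the conclusion. At E11.5 it recombines r6 incompletely, whereas MafB-Cre covers the entire segment. The choice of driver can decide survival: a conditional Lbx1 frameshift is survivable with TgHoxa3-Cre but kills newborns with MafB-Cre. Your gene may behave differently, so map both lines with the same reporter before extensive breeding, using Hoxb4 to find the r6/r7 border. Watch pups from delivery if breathing could be affected. Make the knockout with MafB-Cre, and call the gene dispensable only if the animals are normal despite verified deletion throughout both segments.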